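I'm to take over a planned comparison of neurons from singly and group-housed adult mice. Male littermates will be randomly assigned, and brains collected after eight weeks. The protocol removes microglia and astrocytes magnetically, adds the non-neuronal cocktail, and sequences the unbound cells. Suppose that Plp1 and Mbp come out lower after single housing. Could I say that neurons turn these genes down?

Genetic background would be most people's first doubt, but randomised littermates answer it. My own doubt concerns the word "unbound". Failing to stick says little about a cell's identity, so the pool can hold bystanders whose numbers pass for gene regulation. These are abundant oligodendrocyte transcripts. Slightly fewer oligodendrocytes in the singly housed samples would produce the whole result.

I couldn't make the claim without knowing what's in the tube. This cocktail can give 90% purity or better, but reports conflict, and oligodendrocytes or endothelial cells can get through. Before the cohort, I'll test a spare brain's fraction for Olig2, Cldn5 and Pecam1 against Map2. High Olig2 would have me try anti-O4 MicroBeads before the cocktail. High vascular markers would have me add 10 µL of CD31 MicroBeads with the anti-biotin beads. Then I'll repeat the markers and measure yield, switching both groups to low-input libraries if I'm below about 100 ng of RNA.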